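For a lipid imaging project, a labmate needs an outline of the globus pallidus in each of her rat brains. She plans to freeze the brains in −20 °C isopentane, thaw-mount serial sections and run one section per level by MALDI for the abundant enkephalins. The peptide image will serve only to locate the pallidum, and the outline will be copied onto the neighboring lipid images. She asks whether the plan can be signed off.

The plan suits its purpose. This preparation becomes a problem when someone needs sensitive maps of intact neuropeptides, or wants to interpret a region with no signal. Many such peptides give only a half to a sixth of the intensity obtained when the fresh rat brain is heated to 95 °C before freezing, in all likelihood through enzymatic breakdown after death. Some proenkephalin peptides become invisible in the caudate-putamen, so for a survey of peptide distribution I would ask for heat stabilization.

Here, however, the peptide image is only a landmark. The abundant enkephalins of the globus pallidus remain clearly visible after freezing alone, and she will draw no conclusions about their amount or about peptides elsewhere. Extra signal would point her to the same structure, while heating would add a step that can slightly compress or dry the tissue.

She should freeze and mount the tissue as intended, trace the enkephalin-rich pallidum and transfer the outline to the adjacent sections. I would sign off the plan unchanged.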